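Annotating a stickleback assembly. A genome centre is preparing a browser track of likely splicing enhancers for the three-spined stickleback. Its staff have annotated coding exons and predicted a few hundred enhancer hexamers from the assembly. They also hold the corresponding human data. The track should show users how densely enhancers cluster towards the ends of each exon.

Predicted hexamers arise from statistical contrasts, such as exons against introns, so they can capture compositional quirks along with enhancers. A native list can therefore highlight the wrong regions, even after normalisation to exon cores. Two checks should precede scanning.

First, separate hexamers shared with human from the rest, and compare both groups' bases with coding sequence. Many verified enhancers are A-rich and C-poor, so the opposite pattern is a warning.

Second, ask whether the list favours what boundaries favour. Trim internal exons to whole codons, halve them, and regress amino acid frequencies on distance over codons 2 to 34 from each end. Split leucine, arginine and serine into twofold and fourfold blocks. Count each group's codons in all hexamer frames and calculate (observed − expected) / standard deviation against random sets drawn at genomic codon frequencies. These scores should rank-correlate negatively with the slopes.

If both checks fail although stickleback and human slopes agree, build the track from shared or human motifs that pass the same correlation test. These substitutes are unproven in fish, so label the track as predicted and display suspect motifs separately.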